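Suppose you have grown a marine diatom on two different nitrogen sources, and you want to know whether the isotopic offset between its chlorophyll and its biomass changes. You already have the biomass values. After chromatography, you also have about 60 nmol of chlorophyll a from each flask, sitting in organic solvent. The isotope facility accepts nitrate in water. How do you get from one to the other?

You oxidize it with persulfate, and the ingredient to watch is the base. Use 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide. You might be tempted to borrow any total nitrogen recipe, but persulfate makes acid as it decomposes, enough here to use up about 0.1 M hydroxide. A weak recipe has little reserve, and people then blame the greasy pigment for their poor yield.

With the stronger reagent, even dried vanadyl octaethylporphine converts almost completely without ultraviolet light. Alkalinity is the likely reason, though that isn't proven.

So, for 20 nmol of nitrate, dry 5 nmol of pigment in a combusted vial, add a milliliter of reagent, cap it, and autoclave. Start with 55 minutes at 120°C. Your yield is nitrate minus blank, divided by four times the moles of pigment.

Can you skip the lamp for diatom extracts too? That hasn't been established. Give one split six hours of ultraviolet in dichloromethane before drying, leave another untreated, and carry solvent blanks for both. Keep irradiating your samples until yields and δ15N agree.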